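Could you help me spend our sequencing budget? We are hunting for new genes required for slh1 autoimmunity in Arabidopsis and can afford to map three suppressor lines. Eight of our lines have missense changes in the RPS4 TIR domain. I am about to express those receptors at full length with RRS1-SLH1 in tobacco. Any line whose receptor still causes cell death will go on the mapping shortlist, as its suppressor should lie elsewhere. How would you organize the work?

Add one assay before making that shortlist, or you could pay to rediscover RPS4. A receptor with a damaged TIR domain can still kill tobacco when overexpressed with its partner.

First, clone all eight changes into RPS4 residues 1–250 with C-terminal GFP. Express each on its own, with wild-type fragment and free GFP patches on that leaf, and read them after roughly three days.

Second, run your planned test, keeping wild-type RRS1 out, and a separate full-length test with RRS1 and AvrRps4. Check all the receptor proteins by immunoblot before tissue dies.

Third, shortlist only lines whose variants work in both forms. A repeatable loss of death in either, at normal protein levels, keeps RPS4 as the leading suspect.

Finally, check shortlisted and discordant lines genetically, since fragment-only defects are not well validated in plants. Cross each to an rrs1 knockout and an rrs1 rps4 double knockout. Stunted, defense-expressing offspring from the first and healthy offspring from the second identify RPS4 as the cause, so that line needs no mapping.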